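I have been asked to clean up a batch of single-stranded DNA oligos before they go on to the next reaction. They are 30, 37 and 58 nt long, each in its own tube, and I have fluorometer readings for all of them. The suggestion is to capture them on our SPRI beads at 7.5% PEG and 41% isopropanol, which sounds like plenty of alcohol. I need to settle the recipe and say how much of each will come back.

Two of these oligos are under 40 nt, and binding falls steeply with length. At 41%, I would keep roughly four-fifths of the 58-mer, a tenth of the 37-mer and almost no 30-mer. Even half recovery takes about 39%, 48% and 53% isopropanol, respectively.

The shortest oligo therefore decides, and I will use 54.5%. Each 50 µl sample gets 234 µl of beads (20% PEG, 2.5 M NaCl) and 341 µl of isopropanol. I should still expect to lose about two-fifths of the 30-mer, so I will compare input and eluate on an aliquot first.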